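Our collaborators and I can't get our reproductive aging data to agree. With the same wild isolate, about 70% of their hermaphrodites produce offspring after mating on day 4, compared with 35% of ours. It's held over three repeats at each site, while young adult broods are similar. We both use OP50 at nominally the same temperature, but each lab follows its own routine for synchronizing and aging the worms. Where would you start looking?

I'd start with how the worms live between L4 and mating, especially food, crowding, stray males and FUdR. These can change late fertility without showing in your young brood counts, and wild isolates often carry more males than N2. A one-day FUdR pulse at the onset of adulthood can increase offspring from day 4 matings in N2, so ask whether your collaborators use one. Your isolate may respond differently. Compare actual routines, including whether day 4 means the same number of hours after L4, because one day's offset could explain the whole gap.

Next come synchronization and temperature. Compare the length of L1 arrest and any recent starvation of the stocks, and put a logger beside the plates, since a degree or two matters. Then compare male age, male number and mating time.

The quickest test is for both labs to run their own routine alongside a shared one. Keep stocks fed for three generations, synchronize by a two-hour egg lay, and age 20 L4 hermaphrodites per drug-free plate at 20°C with daily transfers. At an agreed hour, mate each with three young males on a small lawn for 24 hours. Aim for 50 mothers per group, and agree how to score lost or bagged animals. Fluorescent males let you exclude leftover self progeny.

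If the shared routine closes the gap, swap steps individually to find the cause, starting with FUdR if its use differs. If it doesn't, exchange seeded plates and thaw worms from the same frozen stock, since media, OP50 and isolates all diverge between labs.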